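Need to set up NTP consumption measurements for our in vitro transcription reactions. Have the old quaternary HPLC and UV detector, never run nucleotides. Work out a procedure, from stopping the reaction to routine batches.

I'd stop the reactions with EDTA and separate the NTPs by ion-pair chromatography on a dedicated 150 × 4.6 mm, 5 µm C18 with a guard.

1. Quench 5 µL into 245 µL of ice-cold 5 mM EDTA, pH 8, which covers typical magnesium levels. Take time zero before adding polymerase.
2. Remove enzyme and RNA with a rinsed 10 kDa spin filter, checking NTP recovery once. Store at −80°C.
3. Make A with 100 mM potassium phosphate and 8 mM tetrabutylammonium hydrogen sulfate, pH 6.0. Make B with the same salts in 30% methanol. Premix and filter both.
4. Equilibrate for an hour at 1 mL/min and 25°C. Inject 10 µL and detect at 260 nm.
5. Start with 0 to 100% B over 25 minutes, hold for five and re-equilibrate for 15. Flatten the gradient where peaks crowd.
6. Identify each NTP separately, and check that NDPs and any cap analogue resolve. Calibrate each from 5 to 250 µM in quench solution.
7. For each batch, run a blank, standards, a no-template control and a check standard every ten injections, accepting ±5%.
8. Before shutdown, flush with 10% methanol, then 70%.

Consumption is the drop from time zero and should roughly match transcript composition. If retention won't settle, anion exchange with a salt gradient is a good alternative.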